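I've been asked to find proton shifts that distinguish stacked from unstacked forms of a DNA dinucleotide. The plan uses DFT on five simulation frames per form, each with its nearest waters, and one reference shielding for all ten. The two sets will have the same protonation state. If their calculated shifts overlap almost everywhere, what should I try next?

Referencing is the obvious suspect, but a single reference moves all ten values equally and cannot create overlap.

More troubling is that my few replicates differ in something irrelevant to the question. Any rapidly changing influence, sampled so sparsely, adds noise that can bury a steady difference. For me that influence is water placement, and I might wrongly conclude that the protons are blind to stacking. Disordered peptides can lose most of their calculated discrimination this way. Labs disagree even there, so for nucleotides I have only a hypothesis.

I'll test it by relaxing each frame in its frozen shell, discarding the waters and recalculating in COSMO alone (ε = 78.4), even if exchangeable protons match experiment less well. I'll score every nucleus, since atom type is a poor guide in peptides. The cheap protein predictors that rival DFT there won't handle DNA. If water is responsible, the spread within each form should narrow while the gaps persist, and I'll keep nuclei separated by more than 3.29 pooled standard deviations.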